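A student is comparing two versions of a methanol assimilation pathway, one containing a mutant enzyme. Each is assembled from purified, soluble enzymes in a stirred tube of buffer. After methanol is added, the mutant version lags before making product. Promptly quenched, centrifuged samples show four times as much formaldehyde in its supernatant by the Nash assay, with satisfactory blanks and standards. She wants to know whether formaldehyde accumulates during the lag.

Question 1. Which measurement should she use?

Use the Nash readings she already has, corrected for dilution. They show that formaldehyde accumulates in the mutant reaction.

Question 2. When would such readings mislead?

They can mislead with intact cells, which may release abundant formaldehyde while keeping a normal internal concentration. Her enzymes are free in buffer, so the liquid she sampled is the liquid that surrounds them.

Question 3. What should she report?

She should plot formaldehyde and product against time for both versions and report the fourfold excess. Whether that excess causes the delay is a separate question.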